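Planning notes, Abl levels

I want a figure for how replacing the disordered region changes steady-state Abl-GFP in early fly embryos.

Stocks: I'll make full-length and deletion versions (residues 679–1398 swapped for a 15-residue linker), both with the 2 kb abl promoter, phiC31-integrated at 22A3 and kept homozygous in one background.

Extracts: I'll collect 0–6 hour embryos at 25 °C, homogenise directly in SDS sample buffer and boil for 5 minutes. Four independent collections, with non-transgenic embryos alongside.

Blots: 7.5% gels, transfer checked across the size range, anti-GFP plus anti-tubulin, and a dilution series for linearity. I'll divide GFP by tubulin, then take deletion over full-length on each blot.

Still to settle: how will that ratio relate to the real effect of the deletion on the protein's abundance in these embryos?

A normalised western blot assumes that both proteins are extracted intact, are detected equally, and are compared with a reference representing equivalent material. Cultured cells usually meet these conditions. Early embryos differ in being rich in yolk and largely maternally supplied.

Yolk proteins run close to tubulin and could distort its signal at heavy loads, while yolk proteases could preferentially clip the long disordered region. However, both genotypes carry similar yolk, the dilution series will expose overloading, and direct homogenisation in SDS followed by boiling leaves little time for cleavage. Maternal supply is matched because the mothers are homozygous in both stocks.

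Chromosomal surroundings can alter transgene expression severalfold, but would bias this ratio only by acting differently on the two constructs. With the same promoter, 22A3 site and background, their effect should cancel.

The deletion removes roughly 75 kDa, so the smaller protein could transfer more efficiently and appear more abundant. A substantial bias should show in the planned transfer check, and the shared, denatured GFP tag gives the antibody the same target in each protein.

The deletion over full-length ratio should therefore be a fair estimate of the real fold change in Abl-GFP abundance, within ordinary blot precision. A value near one means little effect, and a value of two means about twice as much deletion protein. It describes the combined maternal and early zygotic pool over 0–6 hours, without distinguishing altered synthesis or deposition from altered degradation.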